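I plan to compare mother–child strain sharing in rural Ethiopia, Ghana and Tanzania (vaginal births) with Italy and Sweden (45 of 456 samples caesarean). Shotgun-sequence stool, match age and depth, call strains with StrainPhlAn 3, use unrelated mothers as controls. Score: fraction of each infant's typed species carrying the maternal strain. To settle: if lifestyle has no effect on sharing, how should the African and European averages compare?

Caesarean birth reduces maternal strain transfer, especially of Bacteroides and Bifidobacterium in early infancy, so it will pull the European average down. However, it affects only 45 of 456 samples, about 10%. If sharing were halved in those infants, the mean would fall by roughly 5% of its value, for example from 40% to 38%, and the effect fades with age. That is small beside the variation between infants and could not create a substantial regional gap. Rerunning without those 45 samples will remove it easily. With age and depth matched and no lifestyle effect, the African and European averages should be about equal, with Europe perhaps a point or two lower.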